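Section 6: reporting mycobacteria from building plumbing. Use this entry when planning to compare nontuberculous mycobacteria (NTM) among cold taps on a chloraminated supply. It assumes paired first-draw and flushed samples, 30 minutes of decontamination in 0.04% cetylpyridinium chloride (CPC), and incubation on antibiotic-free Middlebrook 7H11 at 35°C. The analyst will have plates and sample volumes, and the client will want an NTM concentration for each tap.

Most analysts would begin by dividing total colonies by volume. In one chloraminated city system, that overstates confirmed NTM at least tenfold for first draws at the highest-count taps, although colonies from low-count buildings are mostly NTM. Guard against that uneven error as follows.

1. Acid-fast stain about 20 random colonies each from first-draw and flushed plates, since flushing does not always remove the problem. Include a known NTM to show the stain works.
2. If nearly all are acid-fast, identify a few as in step 4, because some related bacteria also stain. Keep the count if they are NTM.
3. Otherwise, pick at least 10% of each sample's colonies at random, so they represent the plate.
4. Run MALDI-TOF mass spectrometry with a mycobacterial library, using bead extraction to break the tough cell walls. Accept Bruker Biotyper scores of 1.6 or higher.
5. Stain unmatched isolates and sequence hsp65 or rpoB from acid-fast ones, to catch mycobacteria the library misses.
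6. Multiply the count by NTM isolates ÷ isolates analyzed. Use the sample's own fraction, as taps differ widely.
7. Report both counts and the numbers of picks left unidentified or not regrown. Explain that a low adjusted value covers only recovered, identifiable NTM and cannot show that the water contains few.

A trainee asks, "What are all those other colonies, and do we need to know before using this?"

They are probably abundant other microbes that survive CPC, but most have no database match and could be overlooked mycobacteria. The procedure serves in either case, because staining and sequencing separate the two. Only the next move depends on the answer. If many colonies are not acid-fast, an antibiotic-containing medium is the first thing to try, so run it beside the usual plates and check how well it recovers NTM.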